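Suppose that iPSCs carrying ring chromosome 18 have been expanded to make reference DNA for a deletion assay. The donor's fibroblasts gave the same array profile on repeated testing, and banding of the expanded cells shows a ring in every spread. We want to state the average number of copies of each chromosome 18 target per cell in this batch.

Sister chromatid exchange can entangle rings, which break and reseal with segments missing while still looking circular. If a fraction f of cells loses a segment, its mean copy number is C = f + 2(1 − f) = 2 − f. An array reports L = log2(C/2), so C = 2 × 2^L.

Because f changes during each line's growth, neither fibroblast profiles nor ring counts determine it. Therefore, run a SNP copy-number array on this very batch, calibrate against regions of known dosage, and assign each target its measured C. Repeat this for every new harvest.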